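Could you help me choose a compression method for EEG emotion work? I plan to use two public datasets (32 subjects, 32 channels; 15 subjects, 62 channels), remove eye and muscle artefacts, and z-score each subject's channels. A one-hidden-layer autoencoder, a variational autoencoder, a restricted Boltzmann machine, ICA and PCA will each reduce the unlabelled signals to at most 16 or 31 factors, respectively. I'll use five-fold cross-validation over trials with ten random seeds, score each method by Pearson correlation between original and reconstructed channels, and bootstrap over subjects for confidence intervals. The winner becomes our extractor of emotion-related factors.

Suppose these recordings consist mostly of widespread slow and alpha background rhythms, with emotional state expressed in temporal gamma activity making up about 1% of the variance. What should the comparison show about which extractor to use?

I first want to know how much the score could move if the emotional signal vanished. For a least-squares reconstruction, correlation is roughly the square root of the fraction of variance retained. Keeping 95% gives 0.975, and losing all the gamma from that gives 0.970. So everything of interest is worth about 0.005, whereas reproducing another 3% of background earns about 0.015. Z-scoring doesn't help much, because it equalises channels and leaves slow rhythms dominant within each.

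Could the bottleneck be wide enough to keep gamma anyway? With 32 standardised channels, I have 32 units of variance, of which gamma holds about 0.3. If the 16 discarded components total roughly 5%, they average 0.1 each, putting the cutoff somewhat above that. One coherent gamma source could therefore survive, but five independent temporal sources at 0.06 each would mostly lose their places to background. The 62-channel case is similar. Either outcome gives an excellent correlation, so I couldn't tell from the score which had happened.

I can also largely predict the ranking. PCA is the optimal linear compressor for squared error, and ICA after PCA reduction reconstructs identically, even if its rotation isolates gamma much better. The shallow autoencoder should approach the same subspace, while the variational model and Boltzmann machine will probably trail because their objectives aren't pure reconstruction.

I therefore expect PCA, ICA and the autoencoder to be nearly tied at the top, and that result won't tell you which emotion extractor to use. I would instead compute band power from each method's factors and rank them by prediction of emotion labels on held-out trials, fitting the extractors within the training folds. I'd include uncompressed temporal gamma power as a baseline, try compressing standardised per-band log powers, and check that muscle artefact removal spares the gamma.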